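When does a reproducible negative mislead?

Deleting the catalytic portion of ATP synthase eliminates the ATP rise that acid provokes in starved Zymomonas cells. For unexplained reasons it also weakens their other ATP production, so the blank response can exaggerate the enzyme's role.

Stripping the aromatic residues from flexible regions of TDP43 prevents droplets and impairs RNA splicing. Yet two of those residues assist splicing independently, so droplets get undeserved credit. In both cases, repetition faithfully reproduces collateral damage.

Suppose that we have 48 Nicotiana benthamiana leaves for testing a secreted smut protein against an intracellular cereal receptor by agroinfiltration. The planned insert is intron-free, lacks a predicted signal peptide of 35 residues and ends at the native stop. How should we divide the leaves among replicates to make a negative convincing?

Every replicate would inherit the same deletion. Secretion is its target, as the synthase and droplets were, and stability or recognition could be the bystander. Forty-eight healthy leaves might then lend confidence to a false rejection.

This is only a suspicion for smuts. Among rust effectors, however, a late predicted cut can destroy a response that survives with four more residues or no cut, while another protein needs trimming to work. Spend the leaves on different boundaries. From the whole coding sequence, make constructs lacking 0, 20, 25, 31 and 35 residues in one vector. Run three independent rounds of sixteen leaves, testing every form with and without the receptor, beside a known recognised pair. Report a provisional negative only if all forms fail.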